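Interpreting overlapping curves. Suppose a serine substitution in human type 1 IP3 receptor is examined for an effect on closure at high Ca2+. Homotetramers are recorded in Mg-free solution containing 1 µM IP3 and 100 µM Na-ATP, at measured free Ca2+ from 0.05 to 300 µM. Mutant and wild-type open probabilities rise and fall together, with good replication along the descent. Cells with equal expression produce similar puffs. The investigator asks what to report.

Overlap can mislead when free ATP is saturating, as it is at 5 mM without Mg2+, because a receptor with impaired inhibition may then close normally. Here ATP is 100 µM, slightly below the type 1 EC50 of about 150 µM, so that concern does not arise. The Ca2+ series also captures the descent. The ordinary analysis is appropriate.

For each genotype, fit the ascending and descending limbs separately with

Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p).

Here Po is open probability, A1 and A2 are the asymptotes, K is the half-maximal Ca2+ concentration and p is the slope. Treat each independent recording as one replicate. Compare the inhibitory K values and the activity remaining at high Ca2+, giving confidence intervals so that readers can see how large an effect is excluded.

If the fits agree, report that the substitution has no detectable effect on Ca2+ inhibition under the stated conditions. The similar puffs support this reading, and the pipette solution needs no redesign.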